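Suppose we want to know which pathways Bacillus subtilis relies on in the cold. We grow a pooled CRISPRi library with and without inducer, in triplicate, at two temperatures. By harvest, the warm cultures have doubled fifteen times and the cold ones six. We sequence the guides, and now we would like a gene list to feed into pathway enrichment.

These counts arise as sick strains fall behind, but their decline often levels off. Dividing by generations then invents cold-specific genes, and enrichment inherits them. So plot warm against cold fold changes. Unless they scale proportionally with generations, estimate doublings: n = m + log2((x + 0.5)/b), with m generations and x and b induced and mean uninduced counts per million. Align all induced samples together by cyclic LOESS, rebuild counts as b × 2^(aligned n − m), and test interactions without rescaling twice. This unbenchmarked correction can erase global effects, so check individual mutants.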